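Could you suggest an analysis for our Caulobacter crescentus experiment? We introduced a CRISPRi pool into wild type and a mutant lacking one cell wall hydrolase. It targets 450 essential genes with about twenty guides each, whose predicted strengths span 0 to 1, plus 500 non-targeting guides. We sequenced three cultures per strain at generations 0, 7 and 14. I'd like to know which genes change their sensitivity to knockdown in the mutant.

Plan on two hit lists and report their union. Area between curves detects gradual responses, but highly sensitive genes collapse in both strains under most guides. Only their weakest guides can expose further sensitization.

1. Normalize generation 14 log2 fold changes to your controls.

2. For each gene and strain, fit f(s) = B/(1 + exp(−H(s − M))) against strength s. Accept negative midpoints, nonzero intercepts and uniformly depleted genes.

3. Score mutant minus wild type twice, once averaged over s and once at s = 0. Values below zero indicate sensitization.

4. Accept a candidate if either paired bootstrap 95% interval, incorporating culture variation, excludes zero. Never filter intercept hits by area. Control false discoveries across both scores jointly, and label hits by score and sign.

5. Check strain-versus-strain plots for global shifts, and require several adequately counted weak guides behind each intercept hit. Use generation 7 where everything saturates.

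The extra yield is uncertain, so verify priority genes with individual weak, strong and non-targeting guides. Look for the strains to diverge under weak repression.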